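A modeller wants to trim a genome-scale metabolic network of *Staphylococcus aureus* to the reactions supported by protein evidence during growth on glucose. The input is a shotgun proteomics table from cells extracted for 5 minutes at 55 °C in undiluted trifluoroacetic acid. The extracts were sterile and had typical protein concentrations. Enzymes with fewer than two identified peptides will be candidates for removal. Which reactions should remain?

An enzyme's signal depends on its abundance, a, and the fraction recovered as peptides, r. At a fixed injected mass L, enzyme i contributes

xᵢ = L × aᵢrᵢ / Σⱼ aⱼrⱼ.

Detection requires xᵢ to clear a threshold, so low recovery looks like low expression. A protein assay reports only a total, which abundant proteins dominate. Sterility does not enter the expression at all. Neither can therefore certify coverage.

Splitting one culture fixes every aᵢ. Holding L and acquisition constant leaves preparation as the source of systematic differences. Disabling match-between-runs keeps each method's detections its own.

It follows that the modeller should compare triplicate acid extracts with triplicates bead-beaten in SDS or urea, assessing fully cleaved peptides, precision and

coverage = proteins with at least two peptides / protein-coding genes.

For *S. aureus*, brief acid treatment may identify roughly threefold fewer peptides, although the cause is unproven and strain dependence is poorly known. If acid falls short, regenerate the table from bead-beaten cells before removing any reaction. Otherwise, extraction losses become missing metabolism.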